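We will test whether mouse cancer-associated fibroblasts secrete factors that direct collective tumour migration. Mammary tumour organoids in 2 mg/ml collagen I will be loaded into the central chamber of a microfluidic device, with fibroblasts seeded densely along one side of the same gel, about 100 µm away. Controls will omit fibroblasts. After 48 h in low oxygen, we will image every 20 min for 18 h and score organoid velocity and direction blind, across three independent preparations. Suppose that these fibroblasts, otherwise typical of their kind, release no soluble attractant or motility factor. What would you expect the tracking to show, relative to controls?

Your fibroblasts and organoids share a continuous gel, so force can pass between them as well as soluble factors. Typical cancer-associated fibroblasts are strongly contractile, and 2 mg/ml collagen is soft, roughly tens to a few hundred pascals. Cells pulling with tens of nanonewtons each can align its fibres over several hundred micrometres, particularly as a dense band. Your gap is only 100 µm, and alignment develops over hours to a day, well within the 48 hours before imaging. A secreted protein would diffuse across in a few minutes, but by the time you look, both kinds of cue would be fully established. Aligned, tensioned collagen is a strong guide for collective migration, and gel contraction can also drag organoids passively.

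The gap may not survive either. At roughly 5–10 µm per hour, fibroblasts could cross it in 10–20 hours. Even at a third of that speed, some would arrive before imaging, allowing direct contact and track formation. Low oxygen is unlikely to stop either process.

I would therefore expect migration biased towards the fibroblast side, probably with higher velocity, compared with controls, even without any soluble attractant. That result would not demonstrate secretion, because omitting fibroblasts removes the mechanical cues too. To separate them, supply a gradient of fibroblast-conditioned medium, or put the fibroblasts in a mechanically separate gel behind a barrier that passes proteins but not cells. Under your supposition, both should resemble controls. In the shared gel, label the fibroblasts, image the collagen and track embedded beads to subtract passive movement.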